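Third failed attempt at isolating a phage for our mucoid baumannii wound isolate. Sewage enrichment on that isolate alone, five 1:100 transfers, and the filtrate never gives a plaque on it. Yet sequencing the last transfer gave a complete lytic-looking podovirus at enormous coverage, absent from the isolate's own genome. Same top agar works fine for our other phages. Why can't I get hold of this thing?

You probably already have it, and it grows in broth without plaquing on this isolate, as some A. baumannii phages do. Five transfers dilute the sewage 10^10-fold, so that coverage means it has been replicating.

First spot filtrate dilutions on other baumannii strains, including any capsule-deficient mutants, alongside filtrate of the uninfected isolate to reveal prophages. If one gives plaques, count and purify on it, regrowing each pick on your wound isolate in broth.

The likeliest explanations for the missing plaques, in order, are these:

1. The mucoid lawn restricts spread or overgrows the plaques. Try 0.3% agarose overlays with a light, young inoculum and 5 mM calcium and magnesium, at 30 and 37°C. Look from four hours onwards.

2. It grows on a minority variant, such as cells that have lost their capsule. Streak out the enrichment and use nonmucoid colonies as lawns.

3. You lose it at harvest because it sticks to cells, capsule or the filter. Compare unfiltered supernatant with a 0.45 µm PES filtrate.

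To separate these and identify any plaques, design PCR primers from your assembly. Test dilutions of the pellet, supernatant and filtrate. A large drop across the filter identifies a harvest problem. Then add filtrate to fresh parent and nonmucoid cultures and compare signal at zero, six and 24 hours to see which supports growth, even if both stay turbid.

If plaques never appear on any host, purify by limiting dilution in broth, taking the most dilute well that amplifies by PCR through three rounds, then resequence to check purity. Before anything else, refrigerate the remaining filtrate and freeze some enrichment culture in glycerol, since it may contain the host you need.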